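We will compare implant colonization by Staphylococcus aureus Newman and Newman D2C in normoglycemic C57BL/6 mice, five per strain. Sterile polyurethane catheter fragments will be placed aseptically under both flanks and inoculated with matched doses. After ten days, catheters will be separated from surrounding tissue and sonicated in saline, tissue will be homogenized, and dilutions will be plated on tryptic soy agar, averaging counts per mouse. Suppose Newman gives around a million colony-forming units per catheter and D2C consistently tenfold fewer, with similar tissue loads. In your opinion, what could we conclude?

Tryptic soy agar is nonselective, so skin organisms introduced during surgery or retrieval would be counted along with the inoculated strain. To change the interpretation, however, they would have to make up much of a population of a hundred thousand to a million bacteria per catheter, and do so consistently in one group. Stray organisms picked up at retrieval would be far too few. Any entering during aseptic placement or through the wound would have to compete with a deliberate S. aureus inoculum, and both groups share the same procedures. Contamination would be expected to produce occasional odd counts or mixed colonies, so it is not a credible explanation for a consistent difference that follows the strain.

The comparison itself is sound. Doses are matched, and averaging the two flanks correctly treats the mouse as the experimental unit. Five mice per strain is modest, but reasonable for a consistent tenfold effect. The similar tissue loads are particularly informative, because they argue against D2C simply surviving less well in the host.

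You could conclude that Newman colonizes these catheters better than Newman D2C at ten days in normoglycemic mice, with about tenfold more recoverable bacteria, and that the advantage is specific to the implant. This fits a difference in attachment, biofilm accumulation or persistence on the device, although a single endpoint does not distinguish among them. Despite their close relationship, the strains should not be treated as interchangeable in implant models.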